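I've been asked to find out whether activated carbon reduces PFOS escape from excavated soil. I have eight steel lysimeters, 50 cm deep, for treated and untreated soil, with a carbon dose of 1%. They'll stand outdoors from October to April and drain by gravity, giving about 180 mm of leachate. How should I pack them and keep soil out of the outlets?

Whatever goes underneath will touch every drop before I sample it. A porous support offers an enormous area, and many weak contacts can add up to substantial capture of something dilute. I remember this from receptor assays, where the growth factor FGF1 sticks to the agarose beads meant only to hold the receptor, making defective and normal receptors look alike.

Washed sand would be my beads. Its grains take up little PFOS, but drainage fills it with air-water interfaces, which take up plenty. My treatments would look alike too, this time because both read low, and I might reject a useful amendment.

Could I get away with a thin layer? The working figure is 65 mm of drainage per centimetre before PFOS breaks through, though it could be severalfold out. Just 3 cm would use up my whole winter. Keeping the delay to a tenth of 180 mm allows under 3 mm of sand, which is no bed at all.

I'll rest the soil on fine stainless mesh over perforated plates. Since that arrangement is unvalidated, I'll first compare PFOS and bromide passage through the base at a rain-like trickle. If clogging forces me to add minimal coarse gravel, I'll extract it with its pore water in April and count that PFOS as leached.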